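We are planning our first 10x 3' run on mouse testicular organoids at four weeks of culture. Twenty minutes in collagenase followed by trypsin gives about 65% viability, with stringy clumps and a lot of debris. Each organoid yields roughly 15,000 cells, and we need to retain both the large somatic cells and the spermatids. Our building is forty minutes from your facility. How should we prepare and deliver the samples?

Bring the organoids intact and dissociate them here, arranging bench space with us beforehand. They will tolerate forty minutes far better than a suspension will. Carry them in full, sealed tubes of HEPES-buffered culture medium in an insulated box at room temperature.

The strings are almost certainly DNA from lysed cells, so use DNase throughout the digestion and replace the trypsin. Pool 10 to 15 organoids per sample, allowing for losing half the cells. Tease them open and digest in 1 mg/mL collagenase IV with 100 µg/mL DNase I in HBSS containing calcium and magnesium, for 10 to 15 minutes at 34°C. Follow with TrypLE for 5 to 10 minutes, triturating gently with wide-bore tips and stopping once you see mostly single cells. Quench in medium with 10% serum and fresh DNase, since TrypLE's EDTA inhibits the enzyme.

Pass through a pre-wetted 70 µm strainer and wash twice in PBS with 0.04% BSA to remove DNase and debris, spinning at 300 g for 5 minutes in a swinging bucket. Check the first supernatant for spermatids, and use 400 to 500 g if you are losing them. Finish with a 40 µm filter, as finer meshes risk losing large somatic cells.

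Aim for over 80% viability at 700 to 1,200 cells/µL in at least 50 µL, kept on ice and loaded within 30 minutes. Recovering 10,000 cells takes roughly 15,000 to 17,000 loaded. Count with AO/PI, because trypan blue confuses debris and residual bodies with cells. Elongated spermatids contain little RNA, so relax your UMI cutoffs during analysis.

Do a rehearsal first, including the journey, and confirm that both populations survive. If viability stays below 70%, section an organoid to check for a necrotic core. Magnetic dead cell removal can help, but needs more organoids and may deplete spermatids. If you must dissociate in your building, consider fixing immediately for 10x Flex, with nuclei as the fallback if Sertoli cells keep breaking.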